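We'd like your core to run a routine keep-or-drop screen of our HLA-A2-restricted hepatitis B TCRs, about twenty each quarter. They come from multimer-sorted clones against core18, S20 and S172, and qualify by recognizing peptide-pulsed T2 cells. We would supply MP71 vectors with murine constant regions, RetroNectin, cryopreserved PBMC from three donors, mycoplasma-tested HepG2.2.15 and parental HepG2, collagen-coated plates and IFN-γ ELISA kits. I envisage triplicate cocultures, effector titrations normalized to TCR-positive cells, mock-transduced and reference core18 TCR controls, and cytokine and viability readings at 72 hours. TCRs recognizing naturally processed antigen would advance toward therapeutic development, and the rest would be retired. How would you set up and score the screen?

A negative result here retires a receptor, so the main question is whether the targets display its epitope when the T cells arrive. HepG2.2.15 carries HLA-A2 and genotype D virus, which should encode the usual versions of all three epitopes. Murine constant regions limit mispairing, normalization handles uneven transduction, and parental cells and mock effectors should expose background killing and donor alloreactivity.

Encoding an epitope does not ensure its display, though. If every S172 receptor came back negative, could we tell whether the receptors or the line had failed? Pulsed T2 cells bypass processing, and the reference vouches only for core18. Each envelope peptide's yield depends on how much protein this line makes and how it cuts it. HepG2.2.15 might therefore display too little for receptors that would recognize infected hepatocytes, and repeating the test on that line would not settle it.

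I would run your layout with two changes. Add a target differing in both antigen level and background, such as HLA-A2-positive HeLa strongly expressing full-length S or core, with antigen-negative controls. Then advance receptors showing specific, dose-dependent IFN-γ and killing on either target, retiring the others only if they fail where another TCR against the same epitope succeeds.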